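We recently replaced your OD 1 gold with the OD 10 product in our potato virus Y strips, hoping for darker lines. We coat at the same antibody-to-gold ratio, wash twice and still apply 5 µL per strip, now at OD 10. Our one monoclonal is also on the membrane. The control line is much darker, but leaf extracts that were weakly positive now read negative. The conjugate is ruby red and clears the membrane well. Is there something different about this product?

The likeliest cause is too much conjugate. The OD 10 product should be the same gold, only more concentrated, so your 5 µL now delivers ten times as many particles. Because you use one monoclonal on both sides, even washed conjugate can cover the epitopes on a small amount of virus before it reaches the test line, leaving little to capture. The control line simply darkens with more gold, and the ruby colour and clean running argue against aggregation.

Some strips of this kind do improve with more conjugate, so check yours. Dilute your conjugate in its usual buffer to OD 0.5, 1, 2, 4, 6 and 8, and run 5 µL of each in duplicate with a weak positive and a healthy leaf extract. Use the level giving the best test line with a clean negative. Also try running the extract first, then a little buffer, then the OD 10 conjugate. If the line returns, that points strongly to competition for epitopes.

If OD 1 remains worse than your old conjugate, check the coating. Leftover free antibody also blocks the virus, so try a third wash. Check the pH too, since the concentrated stock may need a different adjustment. Diluting the gold to OD 1 before coating gets you closest to your original process.

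For darker lines, repeat the OD series with gold coated at 0.5, 1, 1.5 and 2 times the least antibody that keeps it red in salt. Lighter coating may leave more epitopes free, but watch for aggregation. Then try more capture antibody or a slower membrane. A polyclonal PVY capture antibody may also let you use more gold.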